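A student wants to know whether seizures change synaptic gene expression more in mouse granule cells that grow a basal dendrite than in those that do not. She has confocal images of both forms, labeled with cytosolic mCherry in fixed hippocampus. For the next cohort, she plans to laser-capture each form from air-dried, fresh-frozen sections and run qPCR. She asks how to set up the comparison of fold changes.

**1. What must she settle before any fold change is meaningful?**

She must be able to see dendrites at capture, because they define her groups. Soluble mCherry vanishes as unfixed sections thaw and dry, apparently escaping through damaged membranes. Her fixed images cannot reveal that loss.

**2. How should she obtain the two groups?**

She should label about 10% of cells with a direct multipass transmembrane fusion, such as ChR2-YFP, which keeps dendrites visible. Sections of 10–12 µm get five minutes of air-drying, 30 seconds each in 75%, 95% and 100% ethanol, and one minute in xylene. She then pools 100–300 somata per form per mouse and compares across mice. This particular distinction needs an unfixed pilot, especially since sectioning can remove a basal dendrite.

**3. What if any labeled soma would do?**

She should first try her existing reporter, embedding tissue fresh and keeping sections frozen until rapid dehydration. Carefully optimized, this can preserve somatic tdTomato and EGFP, though she would have to check mCherry herself.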